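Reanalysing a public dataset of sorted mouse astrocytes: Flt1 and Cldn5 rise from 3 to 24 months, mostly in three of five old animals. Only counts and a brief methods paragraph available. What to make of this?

The best bet is endothelial contamination in those three old samples. Flt1 and Cldn5 are both strong endothelial markers, and a joint rise in a subset of animals fits variable sort purity much better than astrocyte ageing. Endfeet cling to vessels, so vascular fragments can travel with astrocytes, and old tissue may dissociate differently.

The quickest check is to plot normalised counts per animal for Pecam1, Cdh5, Slco1a4 and Ly6c1, along with the mural markers Pdgfrb, Rgs5 and Vtn. If these rise in the same three, in roughly the proportions seen in a brain vascular atlas, contamination is the working explanation. Look at absolute counts too, since a large fold change from a handful of reads means little.

Next most likely is a generally poorer sort or a batch effect. Raised Mbp, Snap25 and Cx3cr1 would suggest broad carryover, while low library sizes and fewer detected genes would suggest low input. The repository metadata may show whether those three were processed together, and the methods may say whether CD31-positive cells were excluded. If the sort used ACSA-2, a loose gate can admit dim events carrying both endothelial and neuronal RNA, so check Snap25 and Syt1 even if myelin and immune markers are flat, and flag neuronal hits if they rise in the same three. Real astrocyte expression is worth pursuing only if Flt1 and Cldn5 rise without the rest of the vascular set.

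For the reanalysis, build an endothelial score from markers other than these two, and compare the age effect with and without it as a covariate. Also rerun without the three samples, looking mainly at the direction and size of effects, as only two old animals remain. Because the score overlaps with age, adjustment can remove real biology, so trust the changes that hold up across all three analyses and flag other vessel-enriched hits.

Counts alone cannot prove where the RNA came from. If it matters, check astrocytes in an independent ageing single-nucleus dataset. Otherwise, report it as probable vascular carryover and leave both genes out of the astrocyte ageing signature.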